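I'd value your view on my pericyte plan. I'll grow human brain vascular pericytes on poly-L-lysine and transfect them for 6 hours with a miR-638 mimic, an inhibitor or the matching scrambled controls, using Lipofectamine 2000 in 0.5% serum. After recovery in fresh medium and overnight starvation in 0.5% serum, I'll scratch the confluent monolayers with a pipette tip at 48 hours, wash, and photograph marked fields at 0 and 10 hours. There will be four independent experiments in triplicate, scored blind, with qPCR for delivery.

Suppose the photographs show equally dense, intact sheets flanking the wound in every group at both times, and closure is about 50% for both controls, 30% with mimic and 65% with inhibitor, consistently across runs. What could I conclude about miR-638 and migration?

Let's start with what a scratch assay assumes. It was established on robust monolayers that stay attached and fill a gap mainly by crawling. Primary pericytes might fall short after Lipofectamine and starvation, and a toxic mimic could then slow closure through cell loss. But to take us from 50% to 30%, we'd expect enough loss to show as thinning, rounding or holes. We have equally dense, intact sheets at both times, and the scrambled controls share the transfection stress. The inhibitor also improves closure without any extra density, so viability is a poor explanation.

Could division fill the gap instead? Pericytes take roughly a day or more to double in full medium, and we're allowing ten hours after starvation in 0.5% serum. Any difference in the few divisions that occur is unlikely to produce shifts of 15 to 20 percentage points, especially with unchanged flanking density.

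So, with delivery confirmed, we can conclude that miR-638 restrains migration of these pericytes in culture. The mimic cuts closure by about 40% relative to control, while the inhibitor raises it by about 30%, supporting a role for the endogenous miRNA as well. Which targets mediate this, and whether it holds in vessels, are the next questions.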